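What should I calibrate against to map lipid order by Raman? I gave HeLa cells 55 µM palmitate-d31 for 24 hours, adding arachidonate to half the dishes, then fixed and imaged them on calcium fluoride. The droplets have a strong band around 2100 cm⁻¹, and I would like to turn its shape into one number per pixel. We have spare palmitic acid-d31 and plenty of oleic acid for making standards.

Buy two phospholipids, DPPC-d62 and unlabeled DOPC. After a day in that much palmitate, droplets can have a narrow, low-wavenumber band that looks like almost pure DPPC-d62, even though they mainly hold neutral lipid. Dried blends of your two acids change shape with ratio but have not reproduced that band, probably because they mix incompletely. Staying with liquid, oleic-rich blends only gives you disordered chains.

Combine the phospholipids in chloroform at x = DOPC/DPPC-d62 from 0 to 8 in half steps. Dry them on calcium fluoride and check that about ten positions per spot agree at room temperature. Overlay droplets from both treatments to confirm coverage.

Crop to 2000–2300 cm⁻¹, remove the slope, normalize, and regress intensity on x with piecewise cubic Hermite polynomials to get y(x). Fit each sufficiently bright pixel as αy(x) + βb + γν + δ, where b is measured background, ν is wavenumber, and α and β are nonnegative.

Expect palmitate-only droplets near 0 and unsaturated ones up to about 5–8. Flag any peaking below pure DPPC-d62 as out of range, and read x only as an order index.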